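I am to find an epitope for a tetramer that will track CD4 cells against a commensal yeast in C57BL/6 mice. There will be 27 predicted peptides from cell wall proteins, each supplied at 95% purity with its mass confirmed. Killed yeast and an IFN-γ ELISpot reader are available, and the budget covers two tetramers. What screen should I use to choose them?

Faulty synthesis is the usual fear, but the purity and mass checks cover that. What bothers me more is that each candidate is a tiny part of a large antigenic whole. Immunizing with the whole probably scatters the response over so many targets that few cells answer to any one. With bacteria, that approach can miss an epitope that makes a working tetramer. For yeast this is only a suspicion, but it has thousands of proteins, and blank peptide wells could make me abandon a good list.

I will therefore immunize with peptides and recall with whole killed yeast, so that processing is tested on cells already expanded. That means three pools of nine, at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant, plus adjuvant-only mice. On day 12, separate CD4 wells get subpools of three, titrated yeast, or no antigen. Promising subpools, and then single peptides, go into new mice, since yeast recall cannot tell pool members apart. One yeast-primed group should show whether my suspicion holds. I will order tetramers only for candidates whose background-subtracted responses to both peptide and yeast beat the adjuvant controls.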